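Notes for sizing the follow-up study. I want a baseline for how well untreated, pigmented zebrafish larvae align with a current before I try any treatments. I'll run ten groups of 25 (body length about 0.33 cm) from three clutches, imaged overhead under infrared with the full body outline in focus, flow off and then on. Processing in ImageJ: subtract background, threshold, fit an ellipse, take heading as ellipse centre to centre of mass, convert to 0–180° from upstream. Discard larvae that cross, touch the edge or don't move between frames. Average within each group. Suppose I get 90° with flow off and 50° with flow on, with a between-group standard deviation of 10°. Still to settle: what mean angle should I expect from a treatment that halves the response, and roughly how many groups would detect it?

Let's start with what the angle measures, because we could be misreading the axis or swapping head and tail. A pigmented larva is long and thin, with dark eyes and a bulky head, so its intensity-weighted centre of mass shifts consistently along the body from the ellipse centre. We need to measure that on the greyscale image, since the two centres coincide on a binary mask. With sharp outlines and crossing larvae excluded, errors should mostly be occasional bent fish.

How much would those matter? Random headings give 90°, and random flips pull us towards 90°, so neither creates a fall to 50° with flow. Even 5% flips would only shrink a true 44° response to about 40°. They would shrink the treated response in proportion, and their scatter is already in our 10° standard deviation.

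We also discard motionless larvae, which could hide a treatment that immobilises many of them. That leaves this baseline intact, and recording the excluded fraction will show whether it matters later.

Now the sizing. Our response is 90° minus 50°, or 40°, so halving it gives an expected mean of 70°. That is 20° from untreated, or two standard deviations. For 80% power at a two-sided 5% level, the normal approximation gives four groups per arm, and the small-sample correction takes us to five or six. We should plan on six groups of 25 per arm, twelve in total, balanced across clutches, or seven per arm for about 90% power.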